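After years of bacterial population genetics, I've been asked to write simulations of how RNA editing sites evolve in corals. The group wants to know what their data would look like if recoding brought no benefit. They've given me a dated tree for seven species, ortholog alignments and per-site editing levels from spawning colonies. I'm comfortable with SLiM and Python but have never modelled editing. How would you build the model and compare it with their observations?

I'd start with a Python codon substitution model along the dated tree, treating editing as a heritable property of each adenosine. ADAR converts A to inosine, read as G, in a fraction of transcripts. Save SLiM for polymorphism or linkage questions.

Give each site a base, an editing level and amino acid fitnesses. Let mutations change the base or create, shift and destroy editing, and fix them with Kimura probabilities. Editing depends on neighbouring bases and RNA pairing, so make gains context dependent. Fit turnover and levels from synonymous edits, and amino acid preferences from the alignments plus outgroups.

No benefit can still mean selection, so I'd run three nested nulls:

- Under neutrality, recoding behaves like synonymous editing.
- With costly recoding, the penalty rises with editing level, leaving edits mostly at tolerant positions.
- With permissive editing, an otherwise harmful G-to-A mutation can fix because editing restores the protein. Let sites with no ancestral G prefer it too. This produces conserved, strong recoding with no advantage over genomic G, making it the null to beat.

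Fit by approximate Bayesian computation, starting with around 100,000 draws and scaled costs spanning 0.01 to 100 on a log scale. Then simulate 1,000 datasets per null. Sample beta-binomial read counts at their real depths and apply their calling thresholds, because missed detection looks like evolutionary loss.

Compare statistics held out from fitting, such as recoding versus synonymous editing frequency by level, sharing across species and replacement by genomic G. Keep edits that restore an ancestral amino acid in the test, since ancestry shows only that G was once tolerated. Sites preferring G should become G at least at the synonymous rate, so fewer replacements at strong, shared sites than the permissive null predicts would suggest benefit. Infer ancestral editing without the species being scored, since G erases the evidence. This deficit is disputed in cephalopods and not established in corals, so check sensitivity to species sampling and the rule for calling ancestral editing. Also spike in 1%, 5% and 10% beneficial sites to learn whether seven species give you any power.

Before coding, ask for read counts at all coding adenosines, including unedited ones, and matched DNA, since coral heterozygosity readily mimics editing. Check that tissue and spawning stage match too, or sampling differences will look like divergence.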